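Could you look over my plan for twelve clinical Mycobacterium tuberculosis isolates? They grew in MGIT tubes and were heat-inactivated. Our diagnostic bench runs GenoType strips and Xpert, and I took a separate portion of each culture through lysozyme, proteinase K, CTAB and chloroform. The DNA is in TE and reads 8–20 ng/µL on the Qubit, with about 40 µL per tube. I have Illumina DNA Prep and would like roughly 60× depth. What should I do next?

Take these extracts straight into Illumina DNA Prep, following the standard instructions for your input amount. Using 20 µL supplies 160–400 ng, which is ample.

Compatibility becomes a question when a diagnostic lysis reagent has been used to prepare the DNA. Alkali separates strands, whereas tagmentation needs them paired, and the outcome has to be tested for each reagent. GenoLyse extracts can perform about as well as CTAB extracts after ethanol precipitation and bead clean-up, while Xpert buffer extracts can fail despite high measured yields. Your portions went through CTAB and met neither reagent. You therefore need no compatibility pilot or additional precipitation.

Make the usual checks of library concentration and fragment size, then pool. Allow about three million 150-base reads per isolate. The ceiling on mean depth is reads × read length × mapped fraction ÷ 4.4 million bases, or about 82× if 80% map. Expect a median nearer 65× after losses, and confirm mapping and depth for each isolate when the run finishes.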